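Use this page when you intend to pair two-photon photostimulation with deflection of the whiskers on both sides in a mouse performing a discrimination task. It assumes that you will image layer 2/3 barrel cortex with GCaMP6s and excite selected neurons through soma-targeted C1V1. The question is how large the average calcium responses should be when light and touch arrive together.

A quick average over all targets would suggest that every one of them loses signal on paired trials. In fact, the contralateral-preferring group delivers its light and touch responses summed, while the untuned and ipsilateral-preferring groups lack about 0.1 ΔF/F.

1. Target 30 cells at 6 mW each, pair for 500 ms at discrimination threshold, and read 500–1,000 ms after onset. The pattern is established for these settings.

2. Pilot a few sessions, shuffling light, bilateral, paired and blank trials (about 15% each) with unilateral ones, so that all share the same conditions.

3. Group activated targets by side preference (rank-sum, p < 0.05). Otherwise the untuned majority dominates.

4. Find each group's missing signal, D = light mean + bilateral mean − paired mean. Repeat at a lower power to reveal any dependence on the light response.

5. Take about 20% off the whisker responses of untargeted neighbours, because they are suppressed even when they prefer the contralateral side.

6. If D is near zero for well-driven contralateral-preferring targets and positive for the rest, start by subtracting your D from the rest, and leave the well-driven sum intact.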